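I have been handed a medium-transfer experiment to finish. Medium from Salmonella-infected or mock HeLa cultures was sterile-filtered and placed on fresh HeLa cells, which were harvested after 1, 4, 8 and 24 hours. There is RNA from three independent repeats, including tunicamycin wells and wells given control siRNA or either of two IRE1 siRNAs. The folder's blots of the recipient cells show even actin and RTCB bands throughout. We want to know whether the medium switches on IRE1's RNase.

XBP1 splicing is the natural readout. Is there any reason to distrust it? It can mislead when cells cannot finish the reaction, since IRE1 only cuts the transcript and RTCB has to join the ends. Infected cells can lose RTCB and show no extra spliced product even while IRE1 is phosphorylated and signalling to JNK. Reports on that are mixed, so it needs checking in the cells actually being measured.

My cells received filtered medium, were never infected, and kept their RTCB throughout. The reason for worry is absent, and the question is about the RNase anyway. I will use the ordinary splicing assay.

1. I will check RNA quality, treat with DNase and reverse-transcribe equal amounts, including controls without reverse transcriptase.
2. I will run qPCR for spliced XBP1, total XBP1 and two stable reference genes, using primers of verified efficiency.
3. I will confirm that tunicamycin raised splicing and that both siRNAs lowered IRE1 expression.
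4. For each harvest, I will divide spliced/total XBP1 in cells given infected-culture medium by spliced/total XBP1 in cells given mock medium. Variation among the repeats will set my threshold for a rise.
5. I will measure ERdj4 and EDEM1 to see whether any spliced product goes on to drive transcription. These lie downstream of XBP1, so I will count them as its output.
6. I will check whether both IRE1 siRNAs reduce any increase, relative to control siRNA.

If splicing rises and depends on IRE1, I will score the RNase as active at that time. If it stays flat while tunicamycin works, I will write that the medium caused no detectable increase in XBP1 splicing. Either statement concerns the RNase readout I was asked for, and the RNA in the freezer is enough to get it.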